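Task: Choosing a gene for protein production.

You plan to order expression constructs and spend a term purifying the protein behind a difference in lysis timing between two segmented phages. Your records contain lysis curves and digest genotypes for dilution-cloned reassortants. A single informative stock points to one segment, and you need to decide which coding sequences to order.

Hold the order until that stock is verified. Copying the parental reference could give you the wrong gene or allele, because a stock with clean bands may harbor both versions of another segment or carry its own mutations.

Sequence the passage that produced the curves, covering every segment, with both parents for comparison. Check traces for two alleles at distinguishing sites, and note coding changes. Isolate several new plaques, genotype them and repeat the curves. Once timing tracks the segment in these and an independently derived clone, design constructs from the verified sequence.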